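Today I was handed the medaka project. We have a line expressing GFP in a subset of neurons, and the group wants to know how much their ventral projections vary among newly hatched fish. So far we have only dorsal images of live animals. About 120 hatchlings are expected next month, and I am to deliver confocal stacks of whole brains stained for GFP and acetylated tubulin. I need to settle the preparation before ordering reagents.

I should pilot trichloroacetic acid (TCA) fixation with collagenase digestion before putting any of this cohort into paraformaldehyde. In larval zebrafish, that combination frees intact brains by the batch, whereas forceps would cost me about ten hours. The lack of cross-linking probably explains it, so the fixative comes first.

I will fix anesthetized spares overnight at 4°C in 2% TCA in PBST (phosphate-buffered saline with 1% Triton X-100). After washing, I will rock them at room temperature in 1 mg/mL collagenase in detergent-free buffer, trying 10, 15 and 20 minutes. Several PBST washes will stop digestion, earlier if the bodies start separating. Gentle swirling in a dish should then release the brains.

I cannot assume this transfers to medaka. I will count whole brains per starting fish, then stain to see whether the tubulin tracts are continuous and the ventral regions remain attached.

I must order anti-GFP, as native fluorescence is unreliable after TCA. Bright-field detail will suffer, and other antibodies will need paraformaldehyde controls. If the pilot fails, I will dissect.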